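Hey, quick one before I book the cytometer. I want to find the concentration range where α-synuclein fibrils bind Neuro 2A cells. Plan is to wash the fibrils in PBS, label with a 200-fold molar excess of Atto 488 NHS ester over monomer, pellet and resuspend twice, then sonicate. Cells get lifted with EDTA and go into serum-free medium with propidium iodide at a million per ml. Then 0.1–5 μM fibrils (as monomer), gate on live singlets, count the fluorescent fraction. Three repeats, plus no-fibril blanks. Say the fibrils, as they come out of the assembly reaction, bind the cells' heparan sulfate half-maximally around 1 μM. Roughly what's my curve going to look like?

With unmodified fibrils, simple binding would give roughly 10% occupancy at 0.1 μM, 50% at 1 μM and 80% at 5 μM. But your labelling step will change the surface that does the binding.

Heparan sulfate is negatively charged and grips lysine-rich patches on the fibril. NHS esters react with those same lysines. α-Synuclein has 15, so a 200-fold excess supplies about 13 dye molecules per lysine. Even allowing for hydrolysis and slower reaction in PBS, you will probably modify many of the exposed ones, each time replacing a positive charge with a bulky, negatively charged dye. Pelleting removes free dye but can't undo that.

Heavily labelled fibrils may still make some cells positive through weak residual binding, since the fluorescent fraction only counts cells crossing a gate. Your blanks won't reveal the lost affinity.

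Before booking, I'd relabel at about one or two dye equivalents, aiming for well under one attached dye per monomer. Check that heparin and unlabelled fibrils compete away the signal, and record median fluorescence, which follows the amount bound better than percent positive does.

As planned, expect a low, right-shifted curve, probably near the blanks at the bottom of your range and rising without a plateau by 5 μM, or even nearly flat. The size of the shift depends on the labelling achieved, so you can't rely on it to locate the native 1 μM midpoint.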